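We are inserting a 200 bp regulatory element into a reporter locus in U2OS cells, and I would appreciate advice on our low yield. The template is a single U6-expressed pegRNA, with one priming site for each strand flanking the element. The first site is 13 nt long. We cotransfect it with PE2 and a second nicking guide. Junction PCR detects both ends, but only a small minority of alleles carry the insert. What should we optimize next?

Most people would begin with a small screen of nicking guides and short primer binding sites, and that is the right move here.

First confirm that transfection is efficient. Then test first-strand sites of 10, 13 and 16 nt with two or three second-nick positions, adjusting the second priming site to match each guide. Measure insertion frequency by digital PCR, sequence both junctions, and repeat the best designs in independent transfections. Keep whichever gives the most complete, correct alleles.

My advice would differ if LINE-1 ORF2p were copying a template with a poly(A) tail. Because it binds that tail and accepts imperfectly paired primers, it appears to begin there even when a perfect match is available. With a 13 nt site, about half of first-strand junction reads can be faulty, which justifies starting near 30 nt.

However, PE2 uses an M-MLV enzyme, and your U6 transcript has no poly(A) tail. You have no such reason to lengthen the sites, so run the usual screen.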